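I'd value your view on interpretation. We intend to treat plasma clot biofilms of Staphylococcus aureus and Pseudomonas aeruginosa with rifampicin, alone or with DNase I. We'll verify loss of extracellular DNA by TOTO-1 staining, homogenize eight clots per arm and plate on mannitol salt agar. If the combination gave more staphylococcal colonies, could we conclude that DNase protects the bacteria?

Most people would first ask whether the enzyme works inside a clot, but your stain will answer that. Consider instead that your treatment attacks what holds the counted objects together. When several individuals pass as one, merely parting them makes them seem more numerous. Purified gene delivery vectors show the converse: they cluster, probably by their surface sugars, and light scattering sees one big particle where there are many small ones.

Your plate sees a staphylococcal cluster as one bacterium. Such clusters can persist through homogenization, and DNase can release their members, so a rise would probably reflect more colonies per living cell. You might report protection where killing was unchanged or even improved.

Higher counts would thus establish neither protection nor lack of benefit. Include DNase alone and vehicle alone to see whether the rise occurs without rifampicin, and compare clump sizes in the material you plate. If they differ, wash out the drug and recount after a gentle dispersal step, validated to equalize the arms without killing cells. Until then, report the change in recoverable colonies and say that disaggregation could have masked killing, without claiming that it did.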